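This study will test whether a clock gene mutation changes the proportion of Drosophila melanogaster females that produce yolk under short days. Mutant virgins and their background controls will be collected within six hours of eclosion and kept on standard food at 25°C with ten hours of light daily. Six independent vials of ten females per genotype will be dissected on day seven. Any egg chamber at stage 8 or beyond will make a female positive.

The day-seven endpoint will be analyzed as planned. A single date can mislead when newly eclosed females are held near 11°C, where yolk incidence rises early, dips around three weeks and rebounds by 6–9 weeks, so each strain's minimum must be located. These females live at 25°C and will not enter cold dormancy. Essentially all controls should have yolk within a week, and no extended series is needed. We will calculate each vial's positive fraction and report the difference between genotypes with a 95% confidence interval, treating vials as replicates.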